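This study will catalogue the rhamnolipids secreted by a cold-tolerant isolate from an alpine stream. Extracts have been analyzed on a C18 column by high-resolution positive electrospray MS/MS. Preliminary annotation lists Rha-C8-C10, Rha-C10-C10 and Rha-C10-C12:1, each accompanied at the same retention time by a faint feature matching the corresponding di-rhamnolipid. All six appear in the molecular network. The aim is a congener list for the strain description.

Every proposed di-rhamnolipid coincides with its mono-rhamnolipid, although it should normally elute earlier. Electrospray can apparently add rhamnose, so these six nodes may represent three compounds, whatever their mass accuracy or sugar losses.

We will first superimpose the chromatograms of each pair separated by 146.0579 Da, such as m/z 499.2878 and 645.3457. Two entries will require two distinct peaks. Matching apexes and shapes with the lighter ion dominant will yield one provisional mono-rhamnolipid, to be rechecked in a second separation.

Sugar loss is also possible, so neither ion will be presumed the parent. Standards of both classes will establish resolution and retention. Because addition is not widely documented, we will look for the heavier ion in pure mono-rhamnolipid injected at sample concentration. If doubt remains, we will purify the peak and count anomeric HSQC signals. Dilution results will count only as support.

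Chains will be assigned from MS/MS of accepted compounds. The description will call congeners putative without a standard or NMR, list coeluting partners as probable source artifacts, and leave open whether the strain can make di-rhamnolipids.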